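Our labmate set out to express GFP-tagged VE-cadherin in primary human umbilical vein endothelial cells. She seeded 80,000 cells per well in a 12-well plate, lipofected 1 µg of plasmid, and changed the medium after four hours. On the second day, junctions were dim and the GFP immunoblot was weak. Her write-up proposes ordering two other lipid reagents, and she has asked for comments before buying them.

The early medium change was sensible, but her proposal addresses only delivery. These cells also appear to detect plasmid DNA and suppress its expression through TBK1/IKKε, whichever lipid carries it. She should reduce DNA to 200 ng per well (2.5 µg per million cells) and block those kinases with 5 µM MRT67307, starting at lipofection. Crucially, the complete medium added at four hours must contain it too. She should remove it at 24 hours and image a day later. A parallel blot without inhibitor will show whether her cells gain severalfold, as aortic cells do.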